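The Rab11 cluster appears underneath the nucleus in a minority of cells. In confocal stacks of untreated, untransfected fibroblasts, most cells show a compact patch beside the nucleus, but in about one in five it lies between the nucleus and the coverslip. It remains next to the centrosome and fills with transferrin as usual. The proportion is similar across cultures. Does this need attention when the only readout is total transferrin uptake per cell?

No, this sounds like normal variation. The Rab11 recycling compartment gathers around the centrosome, which can sit beside or beneath the nucleus in fibroblasts. Yours stays with the centrosome, fills with transferrin and appears at a steady frequency, so keep those cells in the analysis without scoring them separately.

Just make sure the measurement covers the whole cell. Flow cytometry will do that automatically. For confocal imaging, start the stack just below the coverslip surface and use a background-subtracted sum projection, since a single plane or maximum projection won't give total uptake. Include the nuclear area in your cell outline, because a cytoplasm-only mask would discard the pool underneath it. With that in place, carry on as planned.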